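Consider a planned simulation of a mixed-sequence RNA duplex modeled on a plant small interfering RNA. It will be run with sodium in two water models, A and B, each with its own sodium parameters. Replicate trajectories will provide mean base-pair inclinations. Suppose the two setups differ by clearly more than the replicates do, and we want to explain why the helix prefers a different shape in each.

Each mean depends on a water model w and an ion set p, so write it as I(w,p). The gap G = I(A,A) − I(B,B) changes both arguments and cannot identify either as the cause. Ions supply much of such a gap for alternating CG RNA with OL3 and K⁺ in SPC/E versus TIP3P, but we cannot assume that they dominate here.

There are two routes from (B,B) to (A,A) that change one thing at a time. Changing ions first gives an ion step of I(B,A) − I(B,B). Changing them last gives I(A,A) − I(A,B). Neither route is privileged, so we average:

P = [I(B,A) − I(B,B) + I(A,A) − I(A,B)]/2.

Each route totals G, so the average water step is G − P.

We therefore simulate both mixed combinations too, with box size and ion numbers unchanged, and omit two base pairs at each end when averaging. If P is close to G, credit the sodium parameters. If it is near zero, credit water. If it is intermediate, or the two ion steps differ beyond noise, credit both.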